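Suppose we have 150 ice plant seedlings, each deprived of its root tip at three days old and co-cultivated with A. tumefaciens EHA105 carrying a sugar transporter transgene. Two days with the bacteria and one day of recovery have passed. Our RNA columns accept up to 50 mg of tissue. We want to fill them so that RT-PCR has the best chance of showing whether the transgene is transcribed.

The cut is in the root, but EHA105 expresses mainly in these seedlings' cotyledons. Let each organ supply RNA amount R, with transgene fraction f. A sample's transgene fraction is then Σ(Rf)/ΣR.

Wounding raises the number of expressing seedlings, yet roots remain GUS-negative, so take their f as approximately zero. Roots alone then yield almost nothing, and adding them only enlarges the denominator. Hypocotyls express infrequently. Therefore, harvest cotyledons, pooling n = target mass / mass per pair, below 50 mg.

Evidence for these assumptions is limited, so check them by staining parallel intron-GUS seedlings whole.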